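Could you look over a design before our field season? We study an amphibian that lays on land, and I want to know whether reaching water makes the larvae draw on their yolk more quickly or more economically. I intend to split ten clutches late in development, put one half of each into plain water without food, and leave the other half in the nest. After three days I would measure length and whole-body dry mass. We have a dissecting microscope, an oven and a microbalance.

Plan to use the microscope before the oven. Your aquatic larvae could graze on films and particles you cannot see, filling their intestines and producing feces inside two days while their nest mates stay laden with yolk. A final weight would blend that intake with yolk-fueled growth.

Add a collection at the split, then take matched samples from both halves, perhaps twice daily. Photograph each belly, dissecting if it is opaque, and log remaining yolk, foreign contents and feces in separate columns. The nest animals show you what a gut looks like without access to water.

Answer your question using only the collections before intake starts. Dry yolk lost per day gives speed, and dry tissue gained per unit of dry yolk lost gives economy. Work out both by clutch and treatment, leaving out gut contents. Rinsing larvae, filtering water and swapping containers often may buy time, but verify that by looking again.

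Whether such grazing adds much growth has not been established. If the groups diverge only after it begins, present both explanations.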